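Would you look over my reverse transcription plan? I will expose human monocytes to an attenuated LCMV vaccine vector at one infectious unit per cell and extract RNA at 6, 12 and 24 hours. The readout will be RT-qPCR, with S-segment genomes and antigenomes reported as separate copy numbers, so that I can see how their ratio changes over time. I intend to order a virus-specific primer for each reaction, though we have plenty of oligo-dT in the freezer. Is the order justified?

Arenavirus vector RNA does appear in standard oligo-dT 5′ single-cell libraries despite having no poly(A) tail. That is why ordering special primers can be wasted effort when the question is simply which cultured blood cells contain it.

You, however, need genomes and antigenomes counted separately. Oligo-dT does not select a viral strand, and the subsequent PCR amplifies cDNA from either one. Your specificity has to come from the reverse transcription primer.

Split each RNA sample into two reactions, one with a primer complementary to the genome and one with a primer complementary to the antigenome. Choose targets that distinguish these RNAs from viral mRNAs of the same polarity. A nonviral tag on each primer, used as a priming site in the qPCR, helps exclude falsely primed cDNA.

Quantify against a standard curve for each strand, and test each assay on the opposite strand. Include mock, no-enzyme and no-primer controls. At each time point, divide genome copies by antigenome copies from equal RNA inputs.

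Your plan is right for this measurement, so order the virus-specific primers.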